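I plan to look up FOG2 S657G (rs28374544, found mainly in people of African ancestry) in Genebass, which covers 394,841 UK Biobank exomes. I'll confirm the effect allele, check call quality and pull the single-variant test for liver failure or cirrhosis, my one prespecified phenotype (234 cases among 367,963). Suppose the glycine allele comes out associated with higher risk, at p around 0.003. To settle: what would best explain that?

Genebass analyses participants of European genetic ancestry, so this allele will be rare and the result will rest on very few cases. If roughly one person in a thousand carries it, about 0.23 carriers are expected among 234 cases, and about three would give a p-value near 0.003. That frequency is illustrative, so record the actual allele count.

Could the allele simply mark African ancestry? In a pooled, unadjusted cohort that would deserve attention. Here the ancestry restriction removes the main contrast, and the mixed model adjusts for principal components and relatedness. Carriers may have a little African admixture, but it would have to raise cirrhosis risk roughly tenfold to produce this enrichment. Even differences between whole ancestry groups are nowhere near that, so stratification is a poor explanation.

With one prespecified variant and phenotype, no exome-wide correction is needed, and p around 0.003 counts as evidence. Its strength is limited by the sparse counts, since one carrier case fewer could weaken it considerably and chance remains possible.

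Given sound calls, the best working explanation is that the glycine allele, or a variant on its haplotype, raises the risk of liver failure or cirrhosis. Record it as supportive evidence with a very imprecise, probably inflated effect size. A cohort with many African-ancestry participants would give a much firmer estimate.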